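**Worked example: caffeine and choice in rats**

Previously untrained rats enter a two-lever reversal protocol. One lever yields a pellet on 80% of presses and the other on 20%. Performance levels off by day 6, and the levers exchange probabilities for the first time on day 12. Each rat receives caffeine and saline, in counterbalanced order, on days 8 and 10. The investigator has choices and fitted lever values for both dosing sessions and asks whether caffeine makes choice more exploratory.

In any reversal protocol, first establish when the scored choices were made. After a reversal, the lower-valued lever is usually the one the animal has practised pressing. That habit can persist for dozens of trials after fitted values cross, so a drug that strengthens it can appear to promote exploration.

Here, both dosing days precede the first reversal. The practised lever is still the better lever, and habit and value pull the same way. Presses on the poorer lever cannot be left over from an earlier reward arrangement, since there was none.

The analysis can proceed in the standard manner. For each trial, take the two fitted values as they stood before the press, discarding ties. For each rat and session, calculate:

Exploration score = presses on the lower-valued lever / scored trials.

Subtract each rat's saline score from its caffeine score, and report the mean difference with a confidence interval. A reliably positive difference supports more exploratory choice, in the usual sense that presses follow learned value less strictly.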